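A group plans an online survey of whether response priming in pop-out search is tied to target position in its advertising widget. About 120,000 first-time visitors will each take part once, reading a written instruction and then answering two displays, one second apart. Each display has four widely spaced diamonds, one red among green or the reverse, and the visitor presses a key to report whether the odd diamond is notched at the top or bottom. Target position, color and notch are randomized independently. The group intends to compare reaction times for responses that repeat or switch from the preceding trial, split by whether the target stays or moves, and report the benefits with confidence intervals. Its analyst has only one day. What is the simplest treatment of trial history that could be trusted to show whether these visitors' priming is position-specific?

With two displays per visitor, the obvious treatment is to classify each second response by its single predecessor: response repeated or switched, target stayed or moved. The question is whether anything else could produce, or hide, an interaction in those four cells.

In a long laboratory session, older trials and learned expectations might contribute. Your visitors are first-timers who take part once, so there are no older trials to model, and each supplies one independent observation. The written instruction might favor a response, but it cannot predict whether a randomized target will stay.

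Color repetition strongly affects pop-out search and may interact with response repetition. Because it is independently randomized, however, it is balanced across your cells, and your estimate is a valid average over it. Randomization likewise takes care of slow devices and novice confusion. Gaze lingering at the old location should speed both repeated and switched responses, so that general advantage subtracts out, and wide spacing makes a move unambiguous.

Errors matter to the labels, since a repeated notch is not a repeated keypress if the first answer was wrong. The usual restriction to visitors with both answers correct resolves that.

Could noise bury a real effect? The target stays a quarter of the time, giving 120,000 × 1/4 × 1/2 = 15,000 visitors per stay cell and 120,000 × 3/4 × 1/2 = 45,000 per move cell before exclusions. Assuming a standard deviation of 400 ms, the interaction's standard error is 400 × √(2/15,000 + 2/45,000), or about 5.3 ms, adequate for effects of a few tens of milliseconds.

So use the one-back analysis you planned. Take second-display reaction times from visitors with both answers correct, within cutoffs fixed beforehand, and compute switch minus repeat separately for stay and move. Report both benefits and their difference with confidence intervals, since that difference is the test of position specificity. I expect, with moderate confidence, a clear benefit when the target stays and a smaller or reversed one when it moves. I am very confident that no deeper history treatment is needed.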